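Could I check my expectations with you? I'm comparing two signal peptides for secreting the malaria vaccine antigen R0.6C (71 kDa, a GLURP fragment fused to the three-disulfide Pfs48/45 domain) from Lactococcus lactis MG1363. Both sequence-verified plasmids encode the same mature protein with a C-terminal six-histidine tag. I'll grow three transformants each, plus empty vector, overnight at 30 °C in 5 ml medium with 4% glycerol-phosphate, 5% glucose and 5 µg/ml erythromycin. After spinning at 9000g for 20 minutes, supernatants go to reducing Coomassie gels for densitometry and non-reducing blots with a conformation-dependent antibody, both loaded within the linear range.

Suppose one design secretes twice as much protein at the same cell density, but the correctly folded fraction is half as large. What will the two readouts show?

The detail I notice is those three disulfides, because they make your two readouts count different things. Reduction collapses correctly folded protein, mispaired forms and disulfide-linked multimers into one band, so Coomassie reports total secreted antigen. The conformational antibody on the non-reducing blot sees only the correctly folded share.

Could the histidine tag skew the yields? It might nudge absolute expression, but both constructs carry the same six residues at the opposite end from the signal peptide, and the mature proteins are identical. It would have to affect one signal peptide much more than the other to change your ratio, and I see no reason it would.

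So it comes down to arithmetic. With equal supernatant volumes, the higher secretor should give a Coomassie band about twice as intense. Twice the protein multiplied by half the folded fraction leaves the same amount of folded antigen, so the blot bands should be about equal, with no antigen band from empty vector. Blot signal divided by Coomassie signal will be halved for the higher secretor.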